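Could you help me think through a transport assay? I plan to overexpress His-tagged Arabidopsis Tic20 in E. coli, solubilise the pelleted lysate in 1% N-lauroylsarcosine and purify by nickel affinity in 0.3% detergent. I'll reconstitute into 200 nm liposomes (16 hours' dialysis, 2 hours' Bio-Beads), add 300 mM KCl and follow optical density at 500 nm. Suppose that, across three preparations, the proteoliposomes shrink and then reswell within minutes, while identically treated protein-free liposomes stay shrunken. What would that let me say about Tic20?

Adding 300 mM KCl draws water out of the vesicles and raises their scattering. Reswelling requires solute to follow, and electroneutrality means that both potassium and chloride must enter. The persistently shrunken controls show that the lipid itself is tight, so the question is what makes the proteoliposomes permeable.

Residual sarcosyl could cause leaks, particularly if the protein carries some through reconstitution. However, this detergent has a high critical micelle concentration and dialyses readily, and Bio-Beads remove more. Provided the controls received the same detergent, a protein-bound remnant would have to permeabilise most vesicles on its own, which is unlikely.

A co-purified E. coli porin deserves more thought, since one trimer could equilibrate a vesicle. At an illustrative protein-to-lipid mass ratio of 1:50, each vesicle carries roughly 5 MDa of protein, so one trimer per vesicle would require about 2% contamination. Sarcosyl leaves outer-membrane porins largely insoluble, however, and clarification followed by nickel affinity should bring them well below that level. Traces would affect only a small minority of vesicles and could not explain substantial reswelling.

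Finally, Tic20 recovered from a pellet might fold imperfectly and disturb the bilayer. Initial shrinkage followed by recovery over minutes argues against gross disruption, although it cannot distinguish a defined pore from subtler defects. Sustained shrinkage in equally osmotic sucrose would strengthen the case for a size-limited pore.

The result would therefore support the conclusion that reconstituted Tic20 makes membranes permeable to KCl without other Tic components, consistent with its forming a channel. It would not establish ion selectivity, conductance, gating or preprotein translocation, which require electrophysiology or transport assays with preproteins.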